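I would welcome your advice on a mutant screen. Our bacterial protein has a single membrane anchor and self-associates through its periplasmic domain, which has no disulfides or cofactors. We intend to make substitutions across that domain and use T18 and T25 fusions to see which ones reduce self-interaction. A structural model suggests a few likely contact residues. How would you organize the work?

Most people would begin by tagging the whole protein, to keep everything in its proper compartment. For E. coli MreC, relying on that alone misses candidates: some mutants look normal at full length and lose their signal as free cytoplasmic domains. Find out whether your protein shares this behavior before building the collection.

Take wild type and several mutants at your predicted contacts. Make each as a full-length pair and as a domain-only pair, with no anchor or signal peptide, always putting the change on both the T18 and T25 sides. Introduce the pairs into BTH101 and spot them with empty-vector controls on LB containing the antibiotics, 100 µM IPTG and 40 µg/mL X-gal. Leave them at 30°C until morning, then decide as follows.

- When both wild-type pairs are blue and some mutants fade only as domains, use the domain for the screen. You have shown a disagreement, although its cause remains open.
- When the two formats pick out the same mutants, stay with the whole protein.
- When nothing fades, you have no answer yet and should add mutants.
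- When the wild-type domain itself is white, try crosslinking the whole protein instead.

A domain screen yields candidates, since a fragment could go dark by misfolding or being degraded. Blot every negative to see whether it survives, which leaves folding unresolved. Then make a full-length version with just one cysteine, placed at the interface, and add each candidate mutation. Keep those that retain their phenotype. React the cells with 200 µM bismaleimidoethane for 15 minutes on ice, quenching with 28 mM β-mercaptoethanol.

Compare each dimer fraction with the single-cysteine parent's, and take the poor crosslinkers forward as mutants that either loosen or reshape the complex.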